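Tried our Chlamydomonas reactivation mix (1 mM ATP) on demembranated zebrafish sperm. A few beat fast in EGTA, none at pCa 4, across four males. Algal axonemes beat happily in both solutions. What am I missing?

My best bet is too much ATP. In zebrafish sperm, raising ATP speeds the beat but reactivates fewer cells, especially at pCa 4, where even 150 to 200 µM can abolish beating. That fits both your results, and algal axonemes don't share this sensitivity.

Start with 50 µM ATP, plus 50 µM ADP to reduce frequency scatter. The limit may differ in your buffer, so try 50, 100, 150 and 200 µM ATP with ADP fixed, each in EGTA and at pCa 4, recalculating free calcium and magnesium. Choose the level with the most steadily beating cells in calcium and use it throughout, accepting the slower beat.

If tails still stop, look at them, then perfuse with your low-ATP EGTA mix. Hooked tails that restart confirm calcium arrest. If they fray or never recover, suspect calcium-activated proteolysis and add about 10 µg/ml leupeptin.

If few beat even in EGTA at low ATP, check extraction. Use 0.5% NP-40 or, more gently, 0.04% Triton for 30 seconds on ice, dilute at least tenfold into reactivation mix with fresh 1 mM DTT, and bracket the time. Include a slide without ATP or ADP: anything swimming there still has its membrane, meaning you need more extraction.

Collect into cold Hanks' at about 300 mOsm/kg from a well-dried male, because water or urine activates sperm prematurely, and check that a drop swims well in water.

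If good samples still reactivate poorly, try 10 µM cAMP. If only pCa 4 keeps failing at low ATP, use the highest calcium that leaves them beating.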